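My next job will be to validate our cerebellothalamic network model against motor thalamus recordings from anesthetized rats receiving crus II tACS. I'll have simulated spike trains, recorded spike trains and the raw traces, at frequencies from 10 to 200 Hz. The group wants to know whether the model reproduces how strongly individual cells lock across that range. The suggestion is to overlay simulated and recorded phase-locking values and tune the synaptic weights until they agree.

A quick fit could reward a model whose cells barely lock at all. At 80–125 Hz, real cells often fire at two opposite phases, and their ordinary phase-locking value sinks toward zero as those peaks even out. I could match that number with nearly random spikes and tune the weights in the wrong direction.

So I need two targets for each cell and frequency: PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, over the N spike phases θ. The doubled version stacks opposite peaks together. I'll treat simulated and recorded spikes identically, match their counts and plot their histograms side by side.

As a working rule, a cell responds if its better score clears 4.2/√N, and it is bimodal if that score is PLV2. Before fitting to recorded bimodal cells, I'll inspect their waveforms and residual artifact around the cycle, and reclean and rescore where needed.

Differently oriented Purkinje cells are only a possible source of the peaks, so I won't require that wiring. I'll accept the model if it reproduces both scores and the bimodal fraction across frequencies.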